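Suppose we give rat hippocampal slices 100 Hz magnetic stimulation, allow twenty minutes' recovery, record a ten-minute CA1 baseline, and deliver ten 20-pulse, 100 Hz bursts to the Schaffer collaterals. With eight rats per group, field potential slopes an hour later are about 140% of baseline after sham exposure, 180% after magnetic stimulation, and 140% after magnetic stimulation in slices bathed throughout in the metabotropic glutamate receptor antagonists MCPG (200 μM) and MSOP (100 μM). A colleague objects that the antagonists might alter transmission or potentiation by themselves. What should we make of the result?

I start with the size of the effect: magnetic stimulation doubles potentiation from 40 to 80 percentage points, and the antagonists remove the extra 40. For my colleague's explanation to work, the drugs would have to halve potentiation independently of priming.

Could they do it by shifting baseline transmission? This kind of blocker experiment relies on the receptors contributing little to ordinary test responses. That is a fair assumption at Schaffer collateral synapses, where fast transmission runs through AMPA receptors and sparse test pulses recruit metabotropic receptors only weakly. The drugs are also present before the baseline, so a modest steady shift is normalised away. A large change in release probability could alter the room for potentiation, but I would not expect one from MCPG or MSOP here.

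Could they impair induction itself? That is more credible, since MCPG can reduce potentiation under some conditions, particularly with weak induction. But the standard CA1 tetanus protocol relies on strong depolarisation and NMDA receptors, and these rat slices receive 200 pulses at 100 Hz. Such potentiation is usually largely resistant to 200 μM MCPG. An independent effect would also have to land coincidentally at the sham level.

I therefore read the result as magnetic stimulation enhancing later potentiation through a metabotropic glutamate receptor-dependent process, with ordinary potentiation spared. Sham slices given the antagonists would test the objection directly, and I expect them to reach about 140%. Because both drugs were present throughout, I cannot assign the effect to a receptor subtype or say whether it acts during priming or the tetanus.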